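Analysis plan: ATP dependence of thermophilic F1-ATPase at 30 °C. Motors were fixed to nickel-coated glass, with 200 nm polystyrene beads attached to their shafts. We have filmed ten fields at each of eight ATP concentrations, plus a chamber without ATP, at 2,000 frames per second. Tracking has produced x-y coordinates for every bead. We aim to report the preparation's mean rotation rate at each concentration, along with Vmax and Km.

The usual first move is to pick clear circles and count turns. That can discard most rotors and favor slow ones, lowering Vmax by perhaps a fifth, depending on the setup, while Km and the fit look normal. Counting turns in noisy tracks also reads low, because false center crossings lose revolutions.

We will therefore both select and measure from the power spectrum of x + iy. With forward power F and reverse power R, beads will qualify by sum(F − R)/sum(F + R), excluding drift frequencies, starting at 0.15 and tightening until almost no ATP-free beads pass. Each speed will be the center of a Gaussian fitted to F − R.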